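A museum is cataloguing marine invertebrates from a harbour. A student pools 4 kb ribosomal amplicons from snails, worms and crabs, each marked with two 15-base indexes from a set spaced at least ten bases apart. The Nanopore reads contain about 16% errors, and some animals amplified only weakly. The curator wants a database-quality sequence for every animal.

**1. Should the student allow four index edits to help the weak samples?**

No. The spacing protects only correctly located indexes with few errors. Heavy noise, indels and matches in neighbouring sequence can send crab reads into a snail's bin. Consensus calling may not outvote them, so error can rise from a few bases per thousand to a few per hundred. She should require both indexes and allow two edits each.

**2. How should she get enough reads?**

She should sequence more, aiming for 100 or more per animal after length and quality filtering. Thirty is the floor. Below it, she may try three edits, checking for mixed taxa by clustering, but any remaining shortage calls for resequencing.

**3. These limits have been little tested across organisms. How can she verify them?**

She can demultiplex at several tolerances and stay below the one where the share of reads in unused index pairs or wrong taxa jumps. For depth, she can repeatedly subsample abundant specimens and find where their consensuses stop getting closer to independent references.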